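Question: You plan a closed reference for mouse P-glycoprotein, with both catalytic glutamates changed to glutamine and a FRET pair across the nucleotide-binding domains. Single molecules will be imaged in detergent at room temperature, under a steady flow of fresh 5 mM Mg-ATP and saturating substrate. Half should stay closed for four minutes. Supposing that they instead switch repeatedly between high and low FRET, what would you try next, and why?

Model answer: ATP depletion is the natural first thought, but continuous replenishment excludes it.

The design suppresses a single pathway and expects its endpoint to disappear. Wherever pathways overlap, the survivor can maintain that endpoint. Certain swimming bacteria have two receptors that each suffice for escaping acid, so deleting one leaves them fleeing still.

Here the suppressed pathway is opening after hydrolysis, and the suspected survivor is direct reversal of closure. Switching therefore need not indicate faulty protein, and a fresh batch might behave identically. The effect of these mutations is particular to each transporter. Mutant TmrAB has a closed half-life of about 24 minutes, whereas mutant bovine MRP1, despite its closed structure, reopens in about 30 seconds, as wild type does.

I would next compare the mutant with wild type given 1 mM orthovanadate, which needs active enzyme to trap ADP. Success is not assured, since structural and spectroscopic evidence disagree on whether vanadate closes most P-glycoprotein. With ligands present throughout, I would wait for closed occupancy to plateau, record it, and measure dwell times under weak illumination, including untrapped wild type. Taking the bleaching rate from irreversible signal losses, I would calculate 1/τ_closed = 1/τ_observed − k_bleach. I would accept a trap only if it closed enough molecules, clearly outlasted the control, and gave τ_closed above about 350 seconds.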